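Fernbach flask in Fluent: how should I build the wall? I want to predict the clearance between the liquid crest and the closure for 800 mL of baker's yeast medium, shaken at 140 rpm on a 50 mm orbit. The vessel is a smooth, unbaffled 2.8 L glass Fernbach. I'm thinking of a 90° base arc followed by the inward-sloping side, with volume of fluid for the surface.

**Best answer:** Extend that arc through 90° + α, where α is the side's angle from vertical. For corner radius r and maximum inner radius R, join the side at height r(1 + sin α) and radius R − r(1 − cos α).

Stopping at 90° leaves a kink. In OpenFOAM, with 40 mL of water in a 250 mL flask at 250 rpm on a 25 mm orbit, it adds a false shoulder and lowers crest and tail, about 15 mm at worst. That figure can't be assumed for your setup, but any such lowering would overstate your clearance. Smoothing is nearly free, so use the tangent wall.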